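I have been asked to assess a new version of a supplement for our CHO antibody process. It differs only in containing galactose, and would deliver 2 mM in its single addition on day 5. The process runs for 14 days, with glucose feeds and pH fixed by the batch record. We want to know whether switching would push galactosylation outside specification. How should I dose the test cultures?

This puts a little sugar alongside a great deal of glucose. A precursor can seem ineffective in that position, possibly through being so heavily outnumbered, and still act when it replaces much of the feed. The evidence across labs is uneven, so anyone asking what galactose can achieve should check both ways.

But that misleads only when a bolus result is stretched to other regimens. My question is about this exact bolus, under feeds that cannot change. If glucose mutes the galactose in my test, it will be there to do so in production too.

I will give the old and new supplements on day 5 in replicate scale-down bioreactors, keep the full glucose feed, and compare harvest galactosylation with the specification.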